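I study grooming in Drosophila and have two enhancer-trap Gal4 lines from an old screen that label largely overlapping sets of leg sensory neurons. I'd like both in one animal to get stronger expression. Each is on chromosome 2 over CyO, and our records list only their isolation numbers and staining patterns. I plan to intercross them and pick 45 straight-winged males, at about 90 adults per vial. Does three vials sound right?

Wing counts follow the two-to-one ratio only when the unbalanced chromosomes complement, and any enhancer trap may be a mutation in its host gene. Your similar patterns could mean a shared host. The ovary offers a precedent: 109-30-Gal4 lies in *sickie* and acts as a mutant allele, so pairing it with lethal sick^NP0608 gives about zero adults of that class instead of one third.

Map both lines by splinkerette PCR, which involves BstYI digestion, adaptor ligation, two nested amplifications and sequencing of the flank. Support each assignment with a lethal-allele complementation test and an expression comparison against an independent Gal4 insertion there.

Your lines may well be compatible, so try one vial meanwhile. Thirty adults without a straight wing would be very unlikely under full viability, with probability (2/3)^30. If straight wings appear at fraction f, you need 2 × 45/(90f) vials on average, which is three only at full viability.

If the class is missing, more vials won't fix it. Use each driver separately, with controls that carry the matching insertion.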